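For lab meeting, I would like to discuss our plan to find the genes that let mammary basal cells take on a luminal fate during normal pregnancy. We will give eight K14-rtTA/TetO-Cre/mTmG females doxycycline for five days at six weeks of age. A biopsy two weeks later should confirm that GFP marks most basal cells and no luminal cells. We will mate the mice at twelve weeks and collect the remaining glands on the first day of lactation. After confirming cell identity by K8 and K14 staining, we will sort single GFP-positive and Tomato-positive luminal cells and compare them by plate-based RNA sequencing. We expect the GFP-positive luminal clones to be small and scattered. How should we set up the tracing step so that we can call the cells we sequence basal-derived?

What must be true for me to call a GFP-positive luminal cell basal-derived? Its reporter must have recombined in a basal ancestor. A pulse, a clean biopsy and a chase seem to establish that, but GFP records Cre activity whenever it occurs.

Could doxycycline linger into pregnancy? I doubt it, because about five weeks separate withdrawal from mating. Could the pulse label luminal cells directly? The biopsy tests that, and a clean result would make it unlikely, down to a frequency set by the number of cells scored.

Might I sort basal cells by mistake? Staining and single-cell profiles should expose most such cells and doublets.

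Could recombination happen later without doxycycline? Nothing in the plan excludes it. TetO-Cre can leak, and rtTA can have some uninduced activity. The biopsy precedes weeks of further opportunity, including all the hormonal changes of pregnancy. Rare leakage in luminal cells could produce exactly the small, scattered clones we expect.

Would K8 staining or sequencing reveal that error? No, because these would be authentic luminal cells whichever way they became green. Would virgin controls? They would miss leakage brought on by pregnancy, so I need uninduced animals that also become pregnant.

What would I do, then? I would keep the pulse and chase, and add triple-transgenic littermates that never receive doxycycline but are biopsied, mated and collected identically. I would count GFP-positive luminal cells per mouse using the same imaging and sorting gates, and sequence only if the pulsed group clearly exceeds that background by a wide margin, since a modest excess would leave any individual cell's origin doubtful.

How sure am I? I am confident that this control is necessary, but unsure that a basal-derived population will emerge, because I expect the two lineages to remain largely separate in normal pregnancy.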